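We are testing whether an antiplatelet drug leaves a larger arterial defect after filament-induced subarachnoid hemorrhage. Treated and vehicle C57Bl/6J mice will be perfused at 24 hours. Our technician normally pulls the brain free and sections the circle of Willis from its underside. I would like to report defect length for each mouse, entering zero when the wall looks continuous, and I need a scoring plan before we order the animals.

Change the harvest first, or many zeros may represent tissue left in the skull. Filaments in C57Bl/6 mice seem mostly to perforate the internal carotid near its sharp bend just above the carotid canal. Pulling the brain free can lose or damage that stretch.

Have your technician expose the artery and sever it level with the canal's inner opening. The specimen should run past the bifurcation into both cerebral branches, as some tears lie farther along.

Section serially from the proximal end, blind to treatment. Measure a defect only when intact vessel bounds it on both sides. Otherwise, search the skull base stump, and record an unrecovered tear as missing, never as healed. Report missing tears by group. If they keep occurring, consider decalcifying bone and artery together.

These landmarks have not been validated histologically, so rehearse on freshly euthanized mice. Advance your usual filament roughly 2 mm past resistance and trace it in place from canal to exit. Keep strain and filament size constant across groups, and record each tear's position, although its effect on outcome is unknown.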